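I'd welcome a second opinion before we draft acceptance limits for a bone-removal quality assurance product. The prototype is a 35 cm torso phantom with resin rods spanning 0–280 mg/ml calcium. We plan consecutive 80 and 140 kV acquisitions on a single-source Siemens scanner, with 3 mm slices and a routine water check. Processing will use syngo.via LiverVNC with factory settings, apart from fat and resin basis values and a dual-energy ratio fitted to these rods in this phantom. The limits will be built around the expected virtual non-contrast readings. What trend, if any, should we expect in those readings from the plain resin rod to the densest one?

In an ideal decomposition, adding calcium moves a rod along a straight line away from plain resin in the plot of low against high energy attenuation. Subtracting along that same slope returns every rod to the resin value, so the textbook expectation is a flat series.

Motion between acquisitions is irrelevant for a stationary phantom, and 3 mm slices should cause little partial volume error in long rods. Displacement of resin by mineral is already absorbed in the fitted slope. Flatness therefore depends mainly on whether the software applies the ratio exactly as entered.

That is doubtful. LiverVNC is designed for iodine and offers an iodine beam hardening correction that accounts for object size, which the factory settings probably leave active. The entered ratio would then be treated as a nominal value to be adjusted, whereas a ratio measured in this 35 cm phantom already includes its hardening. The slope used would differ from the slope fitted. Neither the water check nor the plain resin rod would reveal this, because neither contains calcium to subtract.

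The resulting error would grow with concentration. Its sign depends on whether the software expects iodine's ratio to rise or fall in a larger object, and nothing in the set-up reveals that. The direction has been measured experimentally. Iodine's ratio rises with size in sequential 80/140 kV imaging, and falls with a split filter. Here the correction seems to make the effective ratio too high, so too little calcium is subtracted.

With factory settings, the expectation is therefore an upward trend, with the densest rod roughly 100 to 150 HU brighter than plain resin and calcium concentrations reading about a fifth low. Limits centred on those readings would certify incomplete bone removal as correct.

Since this behaviour is established for only one scanner and software version, process the same images with the iodine beam hardening correction on and off, keeping the ratio fitted in this phantom. If the rise collapses to within about 10 HU of resin, the correction was responsible. If readings still rise with it off, the entered ratio is too high, and if they fall, it is too low. Either result calls for refitting the slope.

The product protocol should require the correction to be off, with limits centred on the measured plain resin value once the series is flat.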